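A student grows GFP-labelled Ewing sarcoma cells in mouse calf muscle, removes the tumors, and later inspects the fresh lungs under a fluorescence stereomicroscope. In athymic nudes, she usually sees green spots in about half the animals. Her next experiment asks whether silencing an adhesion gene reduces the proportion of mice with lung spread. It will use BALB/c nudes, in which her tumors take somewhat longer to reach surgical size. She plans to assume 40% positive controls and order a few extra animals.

**1. The tumors take longer to reach surgical size. Why does that matter for the lungs?**

Slow growth in muscle warns that lung deposits may also be smaller. The fraction of lungs with green spots equals metastasis incidence multiplied by detection sensitivity, and a stereomicroscope misses tiny or buried deposits. Half her controls could carry metastases while almost none shows a spot. Extra animals would then only supply more blank images, and a real effect of silencing would go unseen.

**2. How should she score the experiment?**

She should make histology the primary endpoint from the start. First she should pilot about ten untreated BALB/c nudes, ideally beside athymic nudes, resecting at a matched volume such as 0.8–1 cm³. Every lung is photographed and then fixed, whether green or not. On evenly spaced hematoxylin and eosin sections, she records incidence, focus number and lesion size separately, confirming doubtful cells with a human tumor marker. She cuts further levels from negative lungs and samples more densely if new foci appear.

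The microscope's sensitivity is the fraction of histology-positive lungs that showed spots. She needs this local check because the evidence for a strain effect is narrow and results differ among laboratories. She cannot assume that waiting longer will bring the spots back.

**3. How many mice does she need?**

With histological incidences a in controls and b after silencing, and their mean m, the number per arm for 80% power at two-sided 5% significance is:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

A provisional control incidence of 50–60% is reasonable until her pilot is read. Detecting a halving takes about 42 evaluable mice per arm if a is 0.60, or 58 if it is 0.50. Any allowance for surgical losses goes on top.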